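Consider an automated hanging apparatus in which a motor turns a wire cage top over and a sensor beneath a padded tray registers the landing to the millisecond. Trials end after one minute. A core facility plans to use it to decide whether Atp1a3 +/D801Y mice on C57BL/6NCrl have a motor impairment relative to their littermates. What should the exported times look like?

Start with what produces each number. Let T be how long a mouse can stay attached by any means. The instrument stores Y = min(T, 60 seconds).

T depends on both ability and behavior. Wild types generally spend the trial climbing. These mutants move less and sometimes add hooked hind paws and a wrapped tail, probably lengthening T. The cap may also erase endurance differences. Similar Y therefore doesn't imply similar ability, however precise the sensor. Expect no significant genotype difference, despite a large deficit.

Two additions follow. First, Y omits behavior, so recover it from video by scoring movement, hooking and wrapping. Second, Y describes one task, so measure the same mice on another, counterbalanced and with rest. Fix a metal rod of 3 mm diameter and 36-inch length between posts, 24 inches above padding. Record falls, hindlimb raising and travel in three trials limited to 60 seconds, scoring arrival at a post as success.

Expect mutants to fall much earlier there. Because rod time reflects control as well as strength, conclude that there is a motor deficit and measure grip force separately.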